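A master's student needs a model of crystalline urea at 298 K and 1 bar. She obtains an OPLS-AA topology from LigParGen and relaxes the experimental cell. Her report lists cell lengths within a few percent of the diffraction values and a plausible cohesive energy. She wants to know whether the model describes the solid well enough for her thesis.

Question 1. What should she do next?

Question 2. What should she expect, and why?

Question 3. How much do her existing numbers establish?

Answer 1. She should simulate a 5 × 5 × 5 supercell for at least 10 ns at 298 K and 1 bar, with independently scaling axes, and inspect the packing. Tabulated OPLS-AA should run alongside as a control.

Answer 2. She should expect an ordered control but a dense, amorphous LigParGen solid. Despite sharing a name, these are effectively different force fields. LigParGen's much stronger charges are the likely, though unproven, cause.

Answer 3. They establish little. Minimization stays near the starting structure, and even disordered urea can have a realistic cohesive energy.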